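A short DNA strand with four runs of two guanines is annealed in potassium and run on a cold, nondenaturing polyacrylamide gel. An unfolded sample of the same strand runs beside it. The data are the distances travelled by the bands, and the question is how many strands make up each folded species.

Migration depends on effective charge divided by drag. Adding strands changes drag, but so does rearranging loops. A one-stranded, two-tetrad basket runs far ahead of unfolded DNA, while an anticlockwise chair can run slightly behind it, among multimers. Few such chairs are confirmed, but the overlap means that counting requires other consequences of association.

First, association can bury tetrads. Multimers therefore keep some imino NMR signals overnight in D2O, whereas two-tetrad monomers lose them immediately. Shifts differ too: these monomers give eight peaks, several above 12.0 ppm, while multimers resonate mostly below 11.7 ppm. Neither criterion applies to three-tetrad monomers.

Second, strands assemble slowly. Heating and cooling curves that separate at 295 nm and 0.2°C per minute suggest multimers. Coincident curves support a monomer without proving it.

Third, mass action gives [dimer]/[monomer] = K[monomer], where K is the association constant. Dilute DNA and potassium tenfold, separately, and assign peaks that gain relative intensity to monomers. The same equation means that dimers in a concentrated NMR tube may be negligible on the gel, so melt near the gel's concentration.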